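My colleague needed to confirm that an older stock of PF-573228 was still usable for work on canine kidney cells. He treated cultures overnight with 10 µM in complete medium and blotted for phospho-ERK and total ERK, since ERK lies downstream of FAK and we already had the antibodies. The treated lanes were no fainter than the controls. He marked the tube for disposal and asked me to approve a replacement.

Keep the tube, because this blot cannot show that it failed. In Caco-2 cells, this drug can raise phospho-ERK well above baseline within an hour and hold it there at 24 hours, while FAK phosphorylation and migration decline. Other systems show a fall or no change, so check the direction in these kidney cells. Collect lysates at one and 24 hours, each with its own vehicle control. For both kinases, divide treated phospho/total by vehicle phospho/total, and use two-sided tests. Judge the stock by whether FAK-pY397 falls.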